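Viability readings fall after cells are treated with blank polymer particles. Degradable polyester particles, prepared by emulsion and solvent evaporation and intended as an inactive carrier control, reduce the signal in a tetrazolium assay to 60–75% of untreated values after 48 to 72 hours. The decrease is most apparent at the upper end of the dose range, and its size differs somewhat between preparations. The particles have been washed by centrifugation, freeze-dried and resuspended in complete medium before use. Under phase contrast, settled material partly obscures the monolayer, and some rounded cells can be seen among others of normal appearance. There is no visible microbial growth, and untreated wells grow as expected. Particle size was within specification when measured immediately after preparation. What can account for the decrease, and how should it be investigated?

The likeliest cause is a real but modest effect of particles settling on the cells, made worse by aggregation during freeze-drying. Sediment delivers a much higher local dose than the nominal concentration suggests, and variable redispersion would explain the differences between preparations. Remeasure size after reconstitution in medium. If it has increased, freeze-dry with 5% trehalose and redisperse in water before dilution.

Next comes residual emulsifier or solvent, which calls for extra washes or longer evaporation. Assay interference is also plausible, because particles can adsorb formazan and rinsing can remove loosened cells. Light scattering usually raises absorbance instead. Acidic degradation products are unlikely within 72 hours unless the polymer degrades quickly, and a pH reading checks for bulk acidification.

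One plate can separate the main causes. Incubate the top dose in medium without cells for 72 hours, centrifuge, and treat cells with the supernatant, the resuspended pellet or the whole suspension. Include similarly aged medium and, if possible, particles that were never dried. Toxic supernatant indicates something soluble, while toxicity confined to the pellet indicates particle burden or possibly products released after uptake. If undried particles are harmless, drying is responsible.

Add wells containing particles and reagent without cells, plus untreated cells given particles just before the assay. An immediate drop in the latter indicates interference. On duplicate wells, count nuclei with Hoechst and dead cells with propidium iodide, since rounding alone does not establish death. Fewer cells with little death suggests slower growth or detachment, while normal counts suggest altered metabolism or an artefact. For interference, try resazurin with the same controls, reading cleared supernatant in a fresh plate.

If clean, well dispersed particles still lower the signal, work at doses that retain at least 80 to 90% of the untreated value, raising drug loading if necessary. If yours is an α-ketoglutarate polyester made with 1,10-decanediol, the released diol may contribute, so compare particles made with the better tolerated 1,8-octanediol. Always compare loaded particles with blanks prepared alongside them at the same polymer mass.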